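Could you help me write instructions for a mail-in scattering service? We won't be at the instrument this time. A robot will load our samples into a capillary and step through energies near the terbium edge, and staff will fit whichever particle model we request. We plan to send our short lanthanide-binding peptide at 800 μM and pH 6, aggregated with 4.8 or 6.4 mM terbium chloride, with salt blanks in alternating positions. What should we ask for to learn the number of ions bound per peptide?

The usual request would be a blank-subtracted fit to homogeneous peptide–metal spheres, and for these aggregates it returns a ratio roughly ten times too high. Automated loading and alternating blanks don't alter the difficulty. The resonant signal responds to any local concentration of terbium, and a blank cannot remove enrichment within a particle. A homogeneous model then has to call all of it peptide-bound. Unbound salt building up in the aggregates is the likely explanation for the excess.

I would send the staff these instructions.

1. Measure every sample and its blank at the same energies, put the curves on an absolute intensity scale and subtract the blank.

2. Use the energy dependence to extract the nonresonant, cross and resonant terms.

3. Define spheres with three constituents: peptide–terbium complex, terbium chloride without peptide, and water. This instruction makes the biggest difference, so ask them to confirm it before you ship.

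4. Refine that model against the three terms simultaneously. Leave free the complex's ions per peptide, the densities and volume fractions of the complex and the salt, and the concentration and size distribution of the particles.

5. Return the complex's ratio in a column of its own, excluding all metal assigned to the salt phase.

Your recipes can stay as they are. The model works for this peptide at 800 μM and pH 6 with 3.2–8 mM lanthanide, which covers both samples. You should anticipate a ratio near two, since the count takes in ions held beyond the peptide's one binding pocket.

The fit can shift some contribution between the two solute phases, so describe the result as a model-based estimate when you publish. Attach the five instructions to your submission form, and use the column from step 5 as your stoichiometry.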